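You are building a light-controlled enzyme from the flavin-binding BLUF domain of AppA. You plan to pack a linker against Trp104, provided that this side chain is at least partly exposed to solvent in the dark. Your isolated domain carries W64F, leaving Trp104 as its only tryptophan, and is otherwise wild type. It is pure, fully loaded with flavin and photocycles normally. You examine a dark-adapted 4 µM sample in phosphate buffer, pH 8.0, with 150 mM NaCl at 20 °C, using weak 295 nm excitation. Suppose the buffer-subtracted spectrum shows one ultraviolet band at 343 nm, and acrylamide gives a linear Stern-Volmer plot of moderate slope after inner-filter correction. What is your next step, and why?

The peak position and quenching slope describe whatever is emitting, so the first question is whether anything ties them to Trp104. Purity argues against foreign proteins, the blank removes solvent signals, and flavin fluoresces in the green. None of that excludes the domain's own tyrosines.

Choosing 295 nm normally deals with them, but it assumes that they keep their phenolic protons. Once ionized, tyrosine absorbs at that wavelength and fluoresces near 343 nm. Little would ionize in free solution at pH 8, yet a folded protein can lower the pKa considerably. Acrylamide could quench that emission too, and a linear plot does not prove that there is only one emitter. Both of your signs of partial exposure could therefore come partly from another residue.

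This is a risk whose size cannot be calculated from your observations. It takes a protein with the same tyrosines and no tryptophan to reveal it.

Before building the linker, make W64F/W104A and measure it beside your present sample under matched conditions, including flavin loading. Negligible emission would let your exposure reading stand. If a substantial band remains, probe position 104 selectively with 7-azatryptophan excited at 310 nm. I am confident that the current spectrum alone cannot settle your design criterion.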